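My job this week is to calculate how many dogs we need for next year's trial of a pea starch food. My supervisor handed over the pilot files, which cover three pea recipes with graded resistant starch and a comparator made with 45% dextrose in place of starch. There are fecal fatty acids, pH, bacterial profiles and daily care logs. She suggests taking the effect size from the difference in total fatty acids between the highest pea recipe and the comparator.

I should take the effect size only from diets the dogs tolerated, which means reading the stool logs before calculating anything. Food that is nearly half dextrose can cause diarrhea, probably by pulling water into the gut. That can cut fatty acids by more than half, raise pH and rearrange the microbiota. Powering on such a gap would leave us with far too few dogs.

This may not happen in every colony, and reports are mixed, so I will check stool scores, dry matter, appetite and weight by diet. Normal comparator stools would ease my worry. If they were liquid, I will set that contrast aside, because even dry matter correction cannot save it.

Then I will use the tolerated pea recipes to estimate s, the standard deviation of within-dog differences, and choose d, the smallest worthwhile difference. For 80% power at a two-sided 5% level, a crossover needs about 7.85 × (s/d)² dogs, plus roughly two. Quadrupling a low resistant starch level may scarcely change total fatty acids or bacteria, so I will also propose wider dose spacing.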